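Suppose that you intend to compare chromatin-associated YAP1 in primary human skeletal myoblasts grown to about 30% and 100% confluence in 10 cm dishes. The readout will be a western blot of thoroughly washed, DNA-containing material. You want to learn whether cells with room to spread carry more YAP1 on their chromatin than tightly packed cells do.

Most people would reach for RIPA and blot the pellet. With these cells, that rinses YAP1 away, possibly because it binds chromatin weakly. Step 1 prevents the loss and matters most.

1. Incubate rinsed, intact cells in 6 mL PBS with 1 mM DSP, dithiobis(succinimidyl propionate), for 30 minutes at room temperature. This crosslinker keeps YAP1 in the pellet. Omit it from one dish per density to see its contribution.
2. Quench with 180 µL of 1 M Tris pH 8.0 for 15 minutes, so that crosslinking ends before the cells open.
3. Harvest in 400 µL of lysis buffer (50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS, RNase and protease inhibitors) containing 6 M guanidine hydrochloride. Most protein dissolves, while YAP1 remains.
4. Collect the pellet (15,000 × g, 10 minutes) and rinse five times with 400 µL PBS to clear the denaturant.
5. Disperse it by sonication in 100 µL of lysis buffer without guanidine. Cut the DNA with micrococcal nuclease and 2 mM CaCl₂ (37°C, 30 minutes) to release YAP1. Prepare a mock digest to show what escapes without enzyme.
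6. Centrifuge (20,000 × g, 30 minutes), break the crosslinks with DTT in sample buffer, and load both fractions. Roughly half the retained YAP1 enters the supernatant, whereas histones stay behind.
7. Measure the released DNA. Sparse cultures yield more YAP1 but also more DNA, so a stronger band needn't mean greater occupancy.
8. Test binding by ChIP-qPCR, because the extract includes cytoskeletal and mitochondrial proteins, and DSP may hold free YAP1 as well.

If you only need the nuclear-to-cytoplasmic balance, fractionate without crosslinking. Experience is mixed across labs, so immunostain parallel cultures. Keep those fractions when the images agree, and try DSP first when clearly nuclear YAP1 runs as soluble.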